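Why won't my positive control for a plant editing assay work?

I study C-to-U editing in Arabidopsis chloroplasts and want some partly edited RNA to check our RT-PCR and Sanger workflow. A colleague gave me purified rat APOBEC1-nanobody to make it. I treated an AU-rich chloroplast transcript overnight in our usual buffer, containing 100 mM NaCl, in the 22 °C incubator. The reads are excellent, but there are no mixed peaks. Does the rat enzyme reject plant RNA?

Your conditions would probably give a blank with any RNA. Salt and cooling both strongly inhibit this purified fusion, and either 75 mM NaCl or 25 °C can push editing below Sanger detection. Cold saline is useful for pausing it reversibly during antibody targeting, but you need it running.

Make a buffer of 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor, with about 20 mM NaCl in the finished reaction. Ask what the protein is stored in, since each component adds its salt concentration multiplied by its fraction of the volume. Give 0.1 µM of a roughly 300-nucleotide transcript 16 hours at 37 °C with 1.2 µM enzyme.

Look at unpaired cytosines after A or U and calculate T/(C+T) from sense-strand peak heights. A good outcome is only around 25%, and values under 5–10% blend into noise.

Experience differs among labs, so this may not hold for your preparation. Check with parallel tubes at 20, 50, 75 and 150 mM NaCl, plus one without enzyme.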